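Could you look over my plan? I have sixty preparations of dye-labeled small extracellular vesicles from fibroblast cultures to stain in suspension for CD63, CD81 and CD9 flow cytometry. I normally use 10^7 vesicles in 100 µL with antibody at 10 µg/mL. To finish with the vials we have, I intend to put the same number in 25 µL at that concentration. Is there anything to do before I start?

People usually shrink the reaction and trust antibody excess, but this can lower CD63 positivity about fourfold while sparing CD81 and CD9. Doubling the concentration may not rescue it. Fibroblast vesicles may behave differently, so pilot each marker first. Compare 25 and 100 µL across 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles, with isotypes at each dose. Take the cheapest condition where neither more volume, fewer vesicles nor more antibody raises the percentage. For CD63, try 2.5 × 10^6 vesicles in 25 µL, confirming agreement with your original reaction.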